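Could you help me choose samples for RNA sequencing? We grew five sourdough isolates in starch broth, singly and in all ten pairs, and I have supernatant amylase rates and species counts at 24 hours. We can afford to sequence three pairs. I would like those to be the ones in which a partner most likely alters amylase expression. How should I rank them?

The usual ranking compares observed activity with monoculture activity per cell times coculture counts, but amylase can plateau with density, so a strain that merely declines can look induced.

Grow every isolate alone across its monoculture and coculture densities, holding starch and harvest time fixed. Fit V(n) = un/(K + n), with plateau u and half-saturation density K, and compare a proportional fit. After confirming that supernatant rates add, sum the curves at each pair's counts. Keep the plain monoculture sum as a benchmark. Sequence the pairs departing furthest from the summed curves, beyond fitting and counting error, treating regulation as a hypothesis.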